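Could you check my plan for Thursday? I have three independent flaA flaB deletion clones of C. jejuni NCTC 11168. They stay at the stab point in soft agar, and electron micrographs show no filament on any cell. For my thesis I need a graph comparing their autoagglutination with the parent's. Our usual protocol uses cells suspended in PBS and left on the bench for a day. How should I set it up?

Suspend the parent and all three clones in PBS at a matched OD600 of 1.0, following your usual protocol.

The choice of liquid becomes a concern when flagella are only partly impaired. Such mutants can settle like the parent in PBS or plain broth, and Mueller-Hinton broth with 0.002% Tween-20, read at 24 hours, may be needed to tell them apart. Your clones have no filaments at all, and PBS is generally adequate for complete loss.

Fill three glass tubes per strain with 5 mL each. Take off the top 1 mL straight away and measure it against a PBS blank. Rack the tubes at room temperature where nobody will bump them, and gently draw another 1 mL from the surface on Friday, 24 hours later. Plot 100 × (initial OD − final OD) / initial OD for each clone, and repeat from fresh plates for biological replicates.

You should see the parent settle while the deletion clones stay cloudy, and you can report that difference as it stands.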